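After an hour at 16,000 g, brain extract from mice with loose amyloid plaques can hold more aggregates than extracts from other strains. After 100,000 g it can hold the fewest, probably because plaque fragments now join the discarded pellet. A preparation rule thus decides what gets counted, and can hit one kind of material hardest.

**Exercise**

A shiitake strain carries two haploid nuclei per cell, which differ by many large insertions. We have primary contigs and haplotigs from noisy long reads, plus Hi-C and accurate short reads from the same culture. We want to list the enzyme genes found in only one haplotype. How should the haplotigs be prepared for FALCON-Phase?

**Solution**

Look for the rule that decides what is thrown out. Alignment acts as the spin, and unmatched haplotig ends are the pellet. They are especially likely to hold genes unique to one haplotype, so we should suspect that the list will come out short. The size of the loss in this small, two-nucleus genome has to be measured.

FALCON-Phase normally retains only a haplotig's aligned span. Compare the minced length with the input, allowing for unplaced haplotigs. If much is missing, edit placement to give every placed haplotig a start of zero and an end equal to its length. Check with Merqury that few additional read k-mers are missing after phasing. Build the list from unzip-style haplotigs aligned to the phased primaries, and confirm each absence with reads.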